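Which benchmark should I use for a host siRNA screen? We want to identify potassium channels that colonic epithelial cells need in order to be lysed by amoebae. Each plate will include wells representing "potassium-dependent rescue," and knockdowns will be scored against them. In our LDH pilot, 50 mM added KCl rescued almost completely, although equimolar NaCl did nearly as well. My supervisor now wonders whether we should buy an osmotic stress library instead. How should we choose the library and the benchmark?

Control salts can prevent most amoebic killing at 50 mM even when potassium is severalfold more potent. Your pilot therefore cannot choose between libraries, and its KCl wells may include considerable protection unrelated to potassium. Measure the potency gap before ordering anything.

Set up twofold series of KCl, NaCl and choline chloride covering roughly 1.5 to 50 mM added, with a zero reference and a record of basal potassium. Add a potassium sulfate series at half the molarity to see whether protection follows the cation. Dispense salts right before amoebae and collect supernatants after about an hour. Subtract spontaneous LDH at each salt dose, remove doses toxic without amoebae, and call the zero-addition killing 100%.

For each salt, fit killing = B + (100 − B)/(1 + (c/IC50)^h), where c means added cation, B the lower plateau, h the slope and IC50 the half-inhibitory dose. Keep the plateaus and confidence intervals with your estimates.

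For the library decision, divide the sodium and choline IC50s by the KCl IC50. Ratios convincingly above one, together with comparable potency from both potassium salts, justify pursuing channels. Protection by NaCl does not itself establish an osmotic mechanism, since it might also modulate channels. Thallium flux can test that possibility.

For the benchmark, multiply the IC50s of KCl and the most protective control and take the square root. With similarly shaped curves, this is about where discrimination is best. It may be nearer 10 than 50 mM, and rescue will be partial. Put both salts on every plate at that concentration.

Salts could still be acting on the amoebae. Before committing, pretreat host cells with channel blockers, wash, and challenge them, and confirm that potassium escapes before LDH does. Existing estimates are imprecise and come from immortalized cells with one parasite, so calibrate in your screening line and again in any validation line.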